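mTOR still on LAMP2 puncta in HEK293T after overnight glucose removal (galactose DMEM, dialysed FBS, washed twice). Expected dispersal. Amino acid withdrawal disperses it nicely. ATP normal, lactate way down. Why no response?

Your cells probably aren't starved, so repeat without the galactose. Galactose and glutamine support ATP through respiration, which can keep AMPK off and mTORC1 on despite low lactate. That fits your normal ATP, but compensation varies between cell types, so confirm it in yours. Amino acids also keep the Rags recruiting mTOR.

1. Compare glucose, galactose and no sugar at one, three and six hours and overnight (check viability), using dialysed FBS and no pyruvate. Dispersal only without sugar implicates galactose, while early dispersal in both glucose-free conditions suggests overnight adaptation.

2. Blot phospho-S6K Thr389 and phospho-ACC alongside, including a 15 minute glucose add-back. If galactose is masking the response, it should resemble glucose, while no sugar raises phospho-ACC and lowers phospho-S6K. AMPK can inhibit mTORC1 without obvious dispersal, so puncta needn't mean activity.

If S6K phosphorylation falls but puncta persist, use phosphorylation as your readout. Your amino acid control already shows that the imaging works.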